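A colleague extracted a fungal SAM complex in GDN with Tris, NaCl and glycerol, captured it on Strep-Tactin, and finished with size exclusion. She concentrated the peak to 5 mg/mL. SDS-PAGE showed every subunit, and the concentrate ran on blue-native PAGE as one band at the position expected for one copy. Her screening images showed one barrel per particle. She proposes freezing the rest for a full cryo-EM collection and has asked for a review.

She should go ahead. SAM preparations need rethinking when extracted complexes join into artificial dimers, which waste material and complicate interpretation of the gate. In that situation, 200 mM arginine from solubilization through affinity elution can favor single copies.

Her sample already migrates as one complex at the concentration she will freeze, and the images agree. There is no pairing to suppress, so neither an additive screen nor another purification is warranted. She can keep her buffers, prepare the grids and process the data with routine two-dimensional classification.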